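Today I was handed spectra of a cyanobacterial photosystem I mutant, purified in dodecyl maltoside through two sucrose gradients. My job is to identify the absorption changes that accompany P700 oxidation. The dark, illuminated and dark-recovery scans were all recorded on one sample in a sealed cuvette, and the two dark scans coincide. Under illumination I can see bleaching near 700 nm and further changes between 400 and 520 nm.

Would that blue region need checking on another gradient? It would if I were subtracting separate preparations, which can retain different amounts of loose carotenoid. Here every scan comes from the same cuvette contents, so the amount of stray pigment is identical and its constant absorption cancels. The matching dark scans also argue against drift or lasting damage. I will subtract the mean dark spectrum from the illuminated one without rescaling, and report the result, blue features included, as the reversible light-induced difference.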